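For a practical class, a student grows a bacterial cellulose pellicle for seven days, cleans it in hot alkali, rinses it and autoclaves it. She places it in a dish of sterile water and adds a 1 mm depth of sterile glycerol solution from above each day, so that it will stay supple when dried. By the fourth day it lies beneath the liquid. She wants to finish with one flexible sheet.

**What is the usual approach, and when is it flawed?** One simply adds liquid over the loose pellicle. In a growing culture, this can sink it and let a separate sheet form above, unless it is anchored in roughly 1 mm mesh.

**Can that happen in her dish?** It cannot, because alkali treatment and autoclaving killed the bacteria. Nothing remains to make another sheet.

**How should she proceed?** She should continue soaking without mesh, then drain the sheet and dry it flat. Submersion helps the glycerol reach both faces.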